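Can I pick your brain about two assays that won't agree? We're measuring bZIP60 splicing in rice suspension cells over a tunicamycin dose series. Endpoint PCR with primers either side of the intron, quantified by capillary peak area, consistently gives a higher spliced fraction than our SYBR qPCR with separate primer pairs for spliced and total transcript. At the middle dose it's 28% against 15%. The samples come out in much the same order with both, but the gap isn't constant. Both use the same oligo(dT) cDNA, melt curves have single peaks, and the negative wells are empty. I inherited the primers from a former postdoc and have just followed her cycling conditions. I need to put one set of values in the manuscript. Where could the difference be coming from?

My first suspect is the qPCR calculation, if you are taking the fraction straight from the Cq difference. That assumes both primer pairs have the same efficiency and give the same signal per copy, and your whole gap is only about one cycle. Junction primers often amplify less well, which underestimates splicing by an amount that varies with Cq without changing the melt curve. A standard curve for each pair, made from the same spliced template, corrects this.

Next is too many endpoint cycles. Near plateau, the abundant product reanneals and amplifies less well, letting the minor spliced form catch up, and its shorter length may help it slightly. Heteroduplexes also distort peak areas on a non-denaturing capillary. Use fewer cycles and denaturing separation, keeping peaks on scale. Less likely, the total amplicon lies much nearer the poly(A) tail, so oligo(dT) overrepresents it. Moving it close to the intron fixes that.

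To settle it, mix quantified spliced and unspliced templates (linearised plasmids or synthetic fragments covering all the primer sites) at 0, 5, 15, 30, 50 and 100% spliced. Dilute them to give Cqs like your samples and run both assays, taking the endpoint reactions at 24, 28 and 32 cycles. Pure spliced template should read 100% by qPCR, so a result near 50% would explain your gap. An endpoint fraction that climbs with cycle number implicates the plateau. If both assays pass, compare random-primed cDNA.

For the manuscript, report whichever assay recovers the known mixtures, which I'd expect to be the qPCR once calibrated, and show the other as support for the dose response. If neither does, use digital PCR or report fold change in spliced transcript against stable reference genes.

Also map the inherited primers before you start. The rice IRE1 target is usually called OsbZIP50 or OsbZIP74, while OsbZIP60 is a different gene, so confirm that all three pairs hit the same transcript and give its locus ID.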